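To judge how well a drink rehydrates, physiologists often subtract urine passed from fluid drunk. Concentrated milk drinks, however, can leave unabsorbed carbohydrate holding water in the gut. The calculation books this water as a gain although it is lost in stool, and so may favor the wrong drink.

The general fault is to give one component's name to a quantity that contains others. Repetition reproduces the excess faithfully.

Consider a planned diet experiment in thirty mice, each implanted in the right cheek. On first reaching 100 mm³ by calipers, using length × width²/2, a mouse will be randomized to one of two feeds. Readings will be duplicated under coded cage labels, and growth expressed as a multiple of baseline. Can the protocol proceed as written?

The baseline is another mixed quantity. Tumor corresponds to water truly retained, and muscle caught in the jaws to water in the stool. Starting burden is overstated and growth compressed. For illustration, a real rise from 25 to 500 mm³ might read as 100 to 370, reducing twentyfold to under fourfold and blurring any dietary effect.

The protocol needs revision, because this enrollment reading often signifies almost no tumor, despite the coding and duplication. Obtain baselines by automated left-right comparison of CT scans, choose a fresh entry size above the imaging floor, and divide only imaged volumes by one another. A laboratory limited to calipers should assign feeds randomly on a fixed day and compare later absolute volumes.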